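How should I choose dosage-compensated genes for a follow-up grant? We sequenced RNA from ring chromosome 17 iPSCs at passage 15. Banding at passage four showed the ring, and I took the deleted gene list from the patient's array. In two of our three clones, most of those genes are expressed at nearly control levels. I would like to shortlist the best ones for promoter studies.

A shortlist made now could credit compensation to genes that simply have two copies again. iPSCs can lose a ring and duplicate the normal homologue, and those cells can take over within roughly ten passages. Retained rings can also gain or lose large segments, so your third clone needs checking too. Even fresh banding would not establish their content.

Get DNA from each clone's passage 15 harvest and compare its SNP copy-number array with the patient's. Turn segment log2 ratios into copies with C = 2 × 2^L, using known regions to calibrate noise and compression. Two copies plus loss of heterozygosity along all of chromosome 17 indicate isodisomy. Check for trisomies as well.

Shortlist only genes that measure one copy within noise yet are expressed well above half the control level. Exclude intermediate segments or model them continuously.

If you saved no DNA, allelic imbalance at the patient's heterozygous SNPs offers a clue, though that approach is unvalidated. Inferring dosage from expression levels would make your argument circular, so regrow early vials and collect DNA and RNA together.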